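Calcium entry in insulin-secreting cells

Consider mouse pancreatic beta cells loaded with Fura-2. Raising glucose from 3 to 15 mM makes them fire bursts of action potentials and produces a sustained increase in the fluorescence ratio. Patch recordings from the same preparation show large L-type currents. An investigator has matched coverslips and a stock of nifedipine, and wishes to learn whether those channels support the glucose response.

The standard procedure is to preincubate with nifedipine, take a baseline and stimulate. Its weakness is that it conceals any Ca²⁺ rise caused by the drug, a concern in fibroblasts and certain other non-excitable cells. These beta cells are excitable and have demonstrated L-type currents, so the procedure is suitable as it stands. Pretreat with light-protected nifedipine or vehicle, record in low glucose, and raise glucose with treatment maintained. Compare the mean ratio increases, counting each coverslip once. A smaller increase with nifedipine indicates an L-type contribution.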